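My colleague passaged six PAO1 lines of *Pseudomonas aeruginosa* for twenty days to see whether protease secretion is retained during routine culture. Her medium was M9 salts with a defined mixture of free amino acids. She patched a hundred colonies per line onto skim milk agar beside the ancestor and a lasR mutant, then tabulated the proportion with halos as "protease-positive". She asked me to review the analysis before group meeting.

Counting halos is the standard approach, and its weakness is that a colony can clear milk without being a cooperator. That matters after evolution on casein, where feeding requires both the endoprotease LasB and a secreted aminopeptidase. There, rpoS mutants keep their halos while living off aminopeptidase made by others. For such lines I would ask her to test every isolate for growth on N-acetyl-L-glutamate as the only nitrogen source, which these mutants generally fail.

Her medium, however, supplied free amino acids. The cells took these up directly, so growth needed no extracellular digestion and there was no shared digestive work to exploit. An rpoS mutant could still have arisen, but that would not make it a cheater in these flasks. If it cleared milk, it would also belong in her protease-positive column.

I told her to go ahead. She should divide halo-forming colonies by colonies scored, judge clearing against her two controls, and present each line separately with a binomial confidence interval. The milk plates answer her question without further screening.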